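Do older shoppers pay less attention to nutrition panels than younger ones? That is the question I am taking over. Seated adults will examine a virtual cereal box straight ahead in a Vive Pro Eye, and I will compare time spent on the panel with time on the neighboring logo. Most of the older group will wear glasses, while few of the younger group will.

Glasses go with age here, so exclusions and tracking error could imitate an age effect. Even calibrated glasses wearers give less accurate, less precise gaze.

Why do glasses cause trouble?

The cause of that lasting gap is unknown, though reflections might contribute. Failed calibration plausibly comes from fog or from frames folding the rubber flaps over the illuminators, sometimes unnoticed by the wearer. Informally, warming the headset and lowering the flaps generally works. I will check both and retry before excluding anyone, and compare ages only where each session's validation separates panel from logo.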